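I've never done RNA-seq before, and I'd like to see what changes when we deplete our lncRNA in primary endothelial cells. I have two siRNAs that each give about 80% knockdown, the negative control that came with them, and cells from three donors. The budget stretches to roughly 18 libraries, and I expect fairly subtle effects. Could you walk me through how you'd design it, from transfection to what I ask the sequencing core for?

I'd run three donors with six conditions, giving 18 libraries: both siRNAs, your negative control, an unrelated second control, mock (reagent only) and untreated. A control siRNA can silence genes itself, which would look like a change shared by both your siRNAs.

- Match passage and confluence, and transfect side by side at the lowest effective dose, often 10 nM.
- Harvest at 48 hours, extract with DNase treatment, and confirm knockdown by qPCR. Aim for RIN above 8.
- Request stranded libraries prepared in one batch, with 30 to 40 million paired 100-base reads each. Choose poly(A) selection unless you need non-polyadenylated transcripts, which require rRNA depletion and deeper sequencing.

In DESeq2, model donor plus condition, since donors are your biological replicates. Check each control against mock and untreated cells. Trust changes shared by both siRNAs against both controls, because off-target effects can rival subtle real ones. Freeze spare wells in lysis buffer as backups.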